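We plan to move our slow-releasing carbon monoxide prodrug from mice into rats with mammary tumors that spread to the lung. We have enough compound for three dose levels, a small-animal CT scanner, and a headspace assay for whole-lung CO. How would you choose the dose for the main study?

Be wary of any readout that adds your effect to something large that was already there, because the effect can vanish into the sum. In biofilm assays, a heavy ring of bacteria at the surface can hide increased growth on the bottom when both are measured together.

Your ring is the lung's endogenous CO. It probably explains why mice can benefit without a measurable rise. If rats behave similarly, that assay would steer you too high.

So don't make increased tissue CO a requirement. Check tolerability, then compare each dose with its CO-depleted product for two to four weeks, starting with about six rats per group. Scan weekly, and choose the lowest tolerated dose that clearly and usefully slows metastasis. Measuring CO at the end may hint at whether it tracks benefit in rats, though groups this small can miss a modest rise.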